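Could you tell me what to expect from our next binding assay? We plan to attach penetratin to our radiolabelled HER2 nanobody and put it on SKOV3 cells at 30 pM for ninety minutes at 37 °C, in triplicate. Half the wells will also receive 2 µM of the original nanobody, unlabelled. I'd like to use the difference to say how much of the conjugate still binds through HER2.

Your conclusion would rest on identifying a route by the agent that suppresses it. An agent that is selective in one setting can affect something else in another, and the intended target then collects the credit. JNJ303, which blocks a potassium channel in mammalian hearts, lengthens zebrafish cardiac action potentials too. Yet it barely blocks the fish channel, and probably acts on an unidentified target.

Your change of setting is the added peptide, which brings binding that needs no HER2. I'd expect only partial blocking, and I'd suspect that even the blocked portion overstates the receptor's role. Excess plain nanobody can reduce a penetratin conjugate's binding on cells that nominally lack the receptor, possibly by competing for nonspecific surface contacts. The evidence is limited, so I can't predict the size for yours. Since incomplete competition pulls the opposite way, the difference is neither a guaranteed minimum nor a maximum.

Add HER2-negative cells, preferably knockout SKOV3, with and without the 2 µM blocker, keeping cell amount and incubation identical. Put the unmodified tracer through all four conditions too. It should block almost fully on positive cells and barely bind negative ones. Express everything as a percentage of added activity, then estimate HER2 binding as the fall on positive cells minus the fall on negative cells.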